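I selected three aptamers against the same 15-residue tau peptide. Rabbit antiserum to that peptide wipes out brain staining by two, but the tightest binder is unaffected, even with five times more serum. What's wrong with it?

Quite possibly nothing. My best bet is that it binds a part of the peptide that the serum doesn't cover. Fifteen residues can hold two epitopes, and if the serum favours one, adding more only fills the same site. Alternatively, your tightest binder may be replacing antibody as it dissociates, or its tissue staining may be off-target, however well it binds the peptide.

To test for a second site, capture the antibodies on protein A beads and wash. Incubate half with 3 µM peptide for an hour and half without. Wash three times, add each aptamer separately at 1 µM for an hour, and wash three times again. Elute with 0.15 M NaOH, neutralise with equimolar HCl, and quantify by qPCR. Peptide-dependent enrichment of this aptamer, with the blockable two near background, supports separate sites, since displacing the antibody would release the peptide. You can map them with truncated or alanine-substituted peptides.

Check tissue specificity too, because that decides whether you can use it. Compare its pattern with the other two aptamers and an established tau antibody on adjacent sections, alongside a scrambled sequence with the same label. Prominent nuclear staining, or similar staining with the scramble, suggests nonspecific sticking, though epitope exposure can also vary between compartments. For sticking, lower the concentration and add about 0.1 mg/ml each of salmon sperm DNA and dextran sulfate.

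Then preincubate about 250 nM aptamer with a 50-fold molar excess of recombinant tau and stain with the mixture. Signal should fall while an unrelated aptamer's holds. Competition can also prevent cross-reactive binding, so confirm by aptamer pull-down from homogenate and a tau blot. The strongest test is wild-type versus tau knockout brain, provided your peptide is conserved in mouse. Otherwise, use cells with and without human tau expression.

If the beads show no second site, test for displacement. Titrate the aptamer to the lowest concentration that stains clearly. Preblock overnight at 4 °C, then apply aptamer for just 15 to 20 minutes with antibody still present. Use purified IgG, because serum nucleases can degrade aptamers and mimic blocking. Include preimmune IgG and one of the blockable aptamers as controls. If staining now falls, the original conditions simply favoured the aptamer. If it still resists, suspect another target, or a form of tau the serum misses.

If it passes the specificity checks, keep it. Until then, do your staining with the other two.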